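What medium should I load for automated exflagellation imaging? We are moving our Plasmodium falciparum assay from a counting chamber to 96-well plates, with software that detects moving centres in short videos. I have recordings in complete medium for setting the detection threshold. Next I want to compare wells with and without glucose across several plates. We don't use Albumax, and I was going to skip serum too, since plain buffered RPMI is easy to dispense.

Use RPMI with 0.1% human serum, both for washing and in the wells. Serum-free exflagellation varies widely between runs even with abundant glucose, and a camera will record that variation just as your eyes would. No detection threshold can repair an unreliable positive control.

Add 50 µL serum to 50 mL buffered, glucose-free RPMI, then supplement half with 11.1 mM glucose. The serum contributes around 5 µM glucose, whereas half-maximal activity takes around 100 µM. Avoid the usual 10%, whose 500 µM would switch your negative wells fully on.

Give the cells three short, matched washes at 37°C in their assigned medium. Activate at room temperature with 100 µM xanthurenic acid, staggering wells so that each is filmed at 20 minutes. Normalise to same-culture wells containing glucose and 10% serum, and score motion, because rounding persists without glucose.

The evidence for 0.1% covers only one strain. Run a serum dilution series on at least three independent cultures, checking for consistently full activity in fed wells and no centres in unfed ones.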